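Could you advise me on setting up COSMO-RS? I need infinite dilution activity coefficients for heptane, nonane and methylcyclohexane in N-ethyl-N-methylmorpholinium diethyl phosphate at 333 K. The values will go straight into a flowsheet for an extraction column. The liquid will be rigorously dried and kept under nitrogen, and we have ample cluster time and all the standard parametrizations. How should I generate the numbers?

Most people would worry about absorbed water, but your drying and nitrogen blanket justify modelling the pure liquid.

I would think harder about that ample computing time, which invites you to pick the costliest calculation when you need absolute values. If a detailed calculation feeds an approximate model, extra detail can just move the error around, probably because the approximate part sets the limit.

Here quantum chemistry feeds the COSMO-RS interaction model, and your solutes are all saturated hydrocarbons. In diethyl phosphates, BP-TZVPD-FINE can overestimate alkanes about tenfold and cycloalkanes about fivefold, so your flowsheet would understate how much dissolves in the solvent.

Start with the cheapest level, BP-SVP-AM1, which tends to come closest for hydrocarbons while still running low. BP-TZVP falls further short. Save FINE for alcohols, ketones and ethers, where it does best. Build both ions and solutes from AM1 geometries followed by BP/SVP COSMO single points. Other labs' results are mixed, so check all three levels against measurements in a liquid with your anion. For each solute family, keep the level with the smallest root mean square of ln(predicted/measured), then test the column against a remaining twofold error.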